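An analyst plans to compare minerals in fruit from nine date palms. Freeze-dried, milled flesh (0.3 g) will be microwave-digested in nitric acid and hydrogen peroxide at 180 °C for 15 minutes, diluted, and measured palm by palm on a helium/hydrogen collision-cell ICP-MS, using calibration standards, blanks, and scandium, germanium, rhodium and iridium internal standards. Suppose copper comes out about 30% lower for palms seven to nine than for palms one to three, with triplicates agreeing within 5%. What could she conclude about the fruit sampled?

Palms seven to nine differ from palms one to three in run position as well as origin, so falling sensitivity could mimic lower copper, and consecutive triplicates would still agree. However, copper is measured relative to an internal standard, and germanium lies close to it in mass. Cone deposits and changes in sample uptake affect both similarly when they are read in the same cell mode. A false 30% gap would require copper to drift that far relative to germanium, whereas the likely residual is roughly a few percent.

The digests also differ from the calibration standards in residual carbon and salts. Carbon can affect germanium and copper unequally, and sodium can form an argon adduct at mass 63. But equal masses of similarly digested date flesh should share most of the carbon effect, and helium collision mode suppresses the adduct. Neither is likely to approach 30% between palms.

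With ordinary internal standard recoveries and copper well above the blanks, she can conclude that the sampled flesh from palms seven to nine contains about 30% less copper per unit dry mass. The measurement does not say whether cultivar, soil or ripeness caused the difference.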